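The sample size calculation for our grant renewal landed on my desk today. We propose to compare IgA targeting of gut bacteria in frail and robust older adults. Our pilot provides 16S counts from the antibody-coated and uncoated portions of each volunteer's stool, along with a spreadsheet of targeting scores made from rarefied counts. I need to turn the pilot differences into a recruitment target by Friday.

My target depends on an effect size that unequal sequencing of paired portions could have inflated or hidden, rarefied or not. There is no established correction factor, so I'll pull the original totals and take rel_depth = log2(coated reads / uncoated reads) per volunteer. Then I'll fit score ~ frailty + rel_depth + batch + age + sex for each taxon and test rel_depth. I'll calculate recruitment from the adjusted effect, showing the unadjusted version too, because imbalance can be biological. If frail and robust volunteers hardly share a rel_depth range, this pilot needs resequencing first.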